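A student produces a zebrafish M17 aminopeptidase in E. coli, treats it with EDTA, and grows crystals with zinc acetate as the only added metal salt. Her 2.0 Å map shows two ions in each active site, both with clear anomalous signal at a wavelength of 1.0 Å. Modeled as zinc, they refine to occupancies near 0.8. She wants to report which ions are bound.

Question 1. Do her observations establish zinc?

They do not. Manganese acquired in the host can stay in both sites through chelation and crystallization, although nobody can give her reliable odds. With 23 electrons against zinc's 28, it resembles zinc at 0.8 occupancy, and it too scatters anomalously near 1 Å.

Question 2. What should she measure before finishing refinement?

She needs an X-ray fluorescence spectrum of a back-soaked crystal, where manganese appears at 5.90 keV and zinc at 8.64 keV. She also needs datasets from one crystal at 0.98 and 1.305 Å, on either side of zinc's absorption edge, with Friedel mates unmerged. From these she calculates anomalous difference maps with identical phases and resolution limits, calibrating against sulfur where possible.

Question 3. How does she read the outcome?

At the longer wavelength, a zinc peak shrinks to roughly a fifth, whereas a manganese peak grows about 1.6-fold. Anything between may reflect mixed occupancy. Growth also fits iron, cobalt, nickel, or copper, so fluorescence must name the element, with further edges bracketed if several appear.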